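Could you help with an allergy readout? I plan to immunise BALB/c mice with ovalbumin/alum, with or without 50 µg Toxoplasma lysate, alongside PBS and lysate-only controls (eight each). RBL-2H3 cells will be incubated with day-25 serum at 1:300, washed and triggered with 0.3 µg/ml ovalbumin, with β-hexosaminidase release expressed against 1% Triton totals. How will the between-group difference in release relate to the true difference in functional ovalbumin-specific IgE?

The first thing to consider is whether something else in serum from lysate-treated mice could suppress degranulation. Cytokines at roughly 0.1 to 1 ng/ml would fall to a few pg/ml or less at 1:300, and are then washed away before triggering. Blocking IgG is far more abundant, but monomeric IgG1 and IgG2a mostly wash off too, while IgE stays bound for hours. Your 0.3 µg/ml ovalbumin is about 7 nM, well above any likely residual antibody. Serum interference is therefore unlikely to mimic a substantial fall in IgE.

Next, could the receptors fill up, letting unrelated IgE crowd out the specific fraction? Total serum IgE of roughly 1 to 10 µg/ml becomes 3 to 30 ng/ml, or about 0.02 to 0.2 nM. With an association rate near 100,000 per molar per second, a two-hour incubation fills only about 1 to 10% of receptors. Overnight loading fills more, but strong competition would need a large rise in total IgE, which this Th1-biasing lysate is unlikely to cause.

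Finally, secretion can saturate before the receptors do. With roughly 200,000 receptors per cell, and perhaps a tenth to a half of the IgE being specific, you would load hundreds to around ten thousand relevant molecules per cell. That broadly spans the rising part of the response, although the strongest sera could approach the plateau and the weakest could fall below threshold. The plateau often lies at roughly 30 to 60% of the Triton total, so being well below 100% does not establish headroom.

The difference in release should follow the true difference in functional ovalbumin-specific IgE in direction, so lower release with lysate can be read as less functional IgE. It will not be strictly proportional, and strong sera may understate the gap. If you want a fold difference, titrate pooled ovalbumin/alum serum on each plate and convert release into equivalent serum dilutions.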